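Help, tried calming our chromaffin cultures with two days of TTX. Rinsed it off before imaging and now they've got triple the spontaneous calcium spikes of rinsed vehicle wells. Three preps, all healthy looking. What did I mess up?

Probably nothing. This looks like homeostatic rebound, where silenced cells become more excitable and overshoot after washout, so blocking and then rinsing can act as stimulation. Three preps against rinsed controls make the effect credible, though the mechanism needs testing.

1. Image at about 0.5, 6, 24 and 48 hours after washout to see whether the compensation fades. Its duration is uncertain, so don't assume that a rest restores baseline.
2. Include a 30-minute TTX exposure. A similar jump would suggest an acute washout effect.
3. Reapply 1 µM TTX to see whether the extra spikes need sodium channels. If they persist, try nifedipine for L-type channels, then patch to distinguish more firing from more calcium per spike.

If you just want quiet cells, keep TTX in during imaging, but check that it works, because chromaffin cells can also fire using calcium channels.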